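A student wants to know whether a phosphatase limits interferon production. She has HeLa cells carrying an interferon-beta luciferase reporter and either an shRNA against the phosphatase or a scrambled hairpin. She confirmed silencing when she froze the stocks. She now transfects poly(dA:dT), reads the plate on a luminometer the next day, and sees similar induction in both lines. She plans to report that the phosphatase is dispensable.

**1. What does the luminometer leave unknown?**

It cannot show whether the phosphatase was still depleted. Stimulation can restore a silenced transcript within a day, even while its level in scrambled cells holds steady. The lines may have become alike during the assay.

**2. What should she add to the plate?**

She should include matched RNA wells for both lines, mock-treated and stimulated, and harvest them when she reads luciferase. After RT-qPCR for the phosphatase, she subtracts reference Cq from target Cq to get ΔCq. For each treatment, the fraction remaining is R = 2^−(ΔCq_knockdown − ΔCq_scrambled). Plotting everything against mock-treated scrambled cells shows which line moved.

**3. How does that guide her conclusion?**

If R climbs toward 1 with stimulation, the reporter result is inconclusive, and she should repeat it with a knockout or a selective inhibitor. Evidence for such rebound is narrow and limited to mRNA, so she should also blot for the phosphatase. Protein that stays depleted throughout would rule out this explanation.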